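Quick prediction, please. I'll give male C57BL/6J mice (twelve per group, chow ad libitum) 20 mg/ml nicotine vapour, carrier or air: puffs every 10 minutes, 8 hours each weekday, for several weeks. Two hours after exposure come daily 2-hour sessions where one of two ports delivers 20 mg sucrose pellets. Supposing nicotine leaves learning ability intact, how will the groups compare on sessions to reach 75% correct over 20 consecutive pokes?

Reaching criterion takes both learning and enough poking, so my first thought is whether nicotine would blunt appetite for the pellets. Its half-life in mice is under ten minutes, though, so very little remains after two hours. Early withdrawal could shift motivation somewhat, but you're scoring accuracy over only 20 pokes. Even fed mice will typically make dozens of responses for sucrose in two hours, and 15 correct pokes earn just 0.3 g. Responding would have to fall substantially to cost whole sessions, which seems unlikely with such a cheap, palatable reward.

I'd expect the nicotine, carrier and air groups to reach criterion in about the same number of sessions.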